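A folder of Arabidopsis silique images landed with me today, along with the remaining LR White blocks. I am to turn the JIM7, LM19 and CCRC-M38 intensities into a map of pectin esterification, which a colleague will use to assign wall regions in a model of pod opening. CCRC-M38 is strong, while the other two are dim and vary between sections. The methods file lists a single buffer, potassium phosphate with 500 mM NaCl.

I should relabel with JIM7 and LM19 using 100 mM NaCl for washes and secondary dilution before building any map. The 500 mM buffer suits CCRC antibodies but can make LM and JIM binding inconsistent, probably by weakening attachment to the glycan. The model could end up treating lost antibody as wall chemistry.

Normalizing to CCRC-M38 would not rescue the images, because it need not lose signal along with the others. Nor should I assume the anti-rat secondary has died just because the only mouse primary worked.

My plan is as follows.

1. I will prepare 10 mM potassium phosphate, pH 7.2, in two versions. JIM7 and LM19 get 5.84 g/L NaCl, and CCRC-M38 keeps 29.2 g/L on separate slides.
2. I will block and apply primaries normally, using the corresponding buffers to be cautious.
3. I will keep to those buffers through every wash. The anti-rat secondary also goes into low salt, since the primaries soak in its diluent throughout that incubation.
4. In the first run, I will also take replicate adjacent JIM7 and LM19 sections through high salt, with the same lots, dilutions, times and exposure. Both conditions get known positive tissue and no-primary sections, since extra brightness could be background.
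5. If specific signal recovers at 100 mM, I will replace the old images. If the positive tissue is weak in both buffers, I will check the secondary and primaries. If it is bright at 100 mM while the siliques stay weak, I will record few accessible epitopes, which need not mean little pectin.
6. I will build the map with one buffer per antibody across all samples and give my colleague those conditions.

The evidence behind this adjustment is slim, with no established effect size or optimum. I therefore have no correction factor for the old intensities, and my own paired sections must show whether these two antibodies are affected.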